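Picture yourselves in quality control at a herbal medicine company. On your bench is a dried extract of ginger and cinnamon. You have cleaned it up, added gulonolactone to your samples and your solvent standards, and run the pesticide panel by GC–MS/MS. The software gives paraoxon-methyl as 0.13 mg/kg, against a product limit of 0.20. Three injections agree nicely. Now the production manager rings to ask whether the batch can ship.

Most of you would compare the two numbers and say yes. Some would add that matrix makes oxons read high, so there is room to spare. But paraoxon-methyl and fenchlorphos oxon can go the other way, reading about half the truth. Your 0.13 could be 0.26, and reinjecting just repeats the error.

Didn't the gulonolactone take care of that? It helps some analytes, certainly. Mixed with herbal matrix, though, it may actually cause the suppression of these two. We have little evidence on how widely this happens and no proven mechanism, so you hold the batch and test.

Make three things at matching levels around the limit: a solvent standard, A, an extract spiked after cleanup, B, and a sample spiked before extraction, C. Run triplicates with protectant and without, and subtract the unspiked signals. B over A exposes measurement bias. C over B exposes preparation losses. C over A must be 70 to 120 percent, with RSD at most 20 percent.

If measurement is at fault, try omitting protectant for that analyte, matching the matrix, or standard addition. Verify with a separate spike at the limit, remeasure, and then ring back.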